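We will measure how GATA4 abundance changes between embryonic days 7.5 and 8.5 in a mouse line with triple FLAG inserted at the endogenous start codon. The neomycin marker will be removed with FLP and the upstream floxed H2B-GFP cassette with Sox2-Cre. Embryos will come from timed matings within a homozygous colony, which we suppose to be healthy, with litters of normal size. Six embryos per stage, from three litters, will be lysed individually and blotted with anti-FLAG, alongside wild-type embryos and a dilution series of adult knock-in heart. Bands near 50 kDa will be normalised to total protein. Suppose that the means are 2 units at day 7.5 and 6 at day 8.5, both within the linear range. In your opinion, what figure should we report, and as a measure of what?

I'll start with what the embryo has to work with. Once FLP and Cre have removed the cassettes, it makes tagged GATA4 from its own locus, with only small recombination sites left behind. Could the N-terminal tag impair the protein? These homozygotes have no untagged copy to fall back on, and serious loss of GATA4 function disrupts ventral folding and heart formation at about these stages. A healthy colony with normal litters argues strongly against that. A subtle change in stability remains possible, but it would have to differ between the two days to distort their ratio, and I see no reason to expect much of that.

Next I picture the embryo during dissection. It spends minutes in cold buffer before lysis, which should change a transcription factor's abundance little. It may, however, carry maternal immunoglobulin, whose heavy chain runs near 50 kDa and could be recognised by an anti-mouse secondary antibody. That would need to be a substantial part of the band to matter, and stage-matched wild-type lanes would reveal it directly. With those lanes clear, I can attribute the signal to tagged GATA4.

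Over the intervening day, the embryo grows considerably and changes its mix of tissues, forming a heart tube and expanding its gut endoderm and yolk sac. Normalising to total protein accounts for growth, but the lysate still averages expressing and non-expressing cells. That defines what the number means, and requires a consistent rule about which extraembryonic tissues are included.

I would report 6 divided by 2, a threefold increase (a 200% rise) from day 7.5 to day 8.5, in FLAG-tagged GATA4 per unit of total protein in whole-embryo lysate. That is a reasonable measure of endogenous GATA4's relative abundance, although it does not say whether individual cells contain more or whether expressing cells make up more of the embryo.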